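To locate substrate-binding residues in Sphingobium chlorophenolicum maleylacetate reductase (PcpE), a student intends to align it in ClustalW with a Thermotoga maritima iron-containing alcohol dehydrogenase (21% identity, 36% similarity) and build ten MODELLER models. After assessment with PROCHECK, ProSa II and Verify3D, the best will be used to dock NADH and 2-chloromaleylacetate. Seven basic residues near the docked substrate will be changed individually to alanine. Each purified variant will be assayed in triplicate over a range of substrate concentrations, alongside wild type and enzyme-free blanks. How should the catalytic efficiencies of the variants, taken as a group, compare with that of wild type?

The main thing I would weigh is the template, because 21% identity is low enough that sequence alone would not guarantee a shared fold. Here, though, maleylacetate reductases belong to the same structural superfamily as iron-containing alcohol dehydrogenases, with a nucleotide-binding domain and a helical domain flanking the catalytic cleft. A wholly wrong fold is therefore unlikely, and the NADH site helps locate where the substrate must sit.

Local errors are more plausible. Misaligned loops or misplaced side chains can pass your model checks and could put a few of the seven residues outside the real pocket. To erase the group effect, however, nearly all the choices would have to miss. That is unlikely for basic residues in the cleft of an enzyme that binds a dicarboxylate and must polarize it for reduction.

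You should expect the variants as a group to have clearly lower kcat/Km than wild type, through higher Km, lower kcat or both. The effects will probably be uneven, with some variants severely impaired or too inactive to fit and others close to wild type. Such losses would identify functionally important residues, though they would not by themselves prove direct substrate contact or the docked pose.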